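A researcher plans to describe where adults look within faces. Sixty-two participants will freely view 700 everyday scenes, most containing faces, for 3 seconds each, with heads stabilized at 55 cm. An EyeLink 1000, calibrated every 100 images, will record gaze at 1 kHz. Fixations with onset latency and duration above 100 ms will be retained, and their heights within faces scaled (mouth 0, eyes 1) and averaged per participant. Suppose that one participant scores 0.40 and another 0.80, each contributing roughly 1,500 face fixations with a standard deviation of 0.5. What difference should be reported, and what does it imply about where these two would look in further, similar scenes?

With 1,500 fixations and a standard deviation of 0.5, each participant's mean has a standard error of about 0.013, and their difference has one of about 0.018. Fixations within a scene aren't independent, so that is somewhat optimistic. But even if the effective sample were only a quarter as large, the gap of 0.40 would be about eleven standard errors.

A vertical tracking offset deserves more thought, because extra fixations don't remove it. If the eyes and mouth are roughly 1 to 2 degrees apart, explaining the whole gap would take a sustained relative error of 0.4 to 0.8 degrees. A single calibration could be off by about half a degree, but each person has a stabilized head and seven calibrations, so much of that error should average out. A residual bias could alter the estimate modestly, but is unlikely to account for it unless most faces are tiny.

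I would report a difference of 0.40 of the mouth-to-eye distance, with a nominal 95% interval of about 0.36 to 0.44, somewhat wider once clustered by scene and calibration block. In further, similar scenes, you should expect the first participant's fixations to average a little below the midpoint between mouth and eyes, and the second's to average just below the eyes. Their individual fixations will overlap considerably, since the gap is 0.8 standard deviations, and a mean of 0.40 could include looks at both mouth and eyes. Over many faces, though, the second participant should reliably look higher.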